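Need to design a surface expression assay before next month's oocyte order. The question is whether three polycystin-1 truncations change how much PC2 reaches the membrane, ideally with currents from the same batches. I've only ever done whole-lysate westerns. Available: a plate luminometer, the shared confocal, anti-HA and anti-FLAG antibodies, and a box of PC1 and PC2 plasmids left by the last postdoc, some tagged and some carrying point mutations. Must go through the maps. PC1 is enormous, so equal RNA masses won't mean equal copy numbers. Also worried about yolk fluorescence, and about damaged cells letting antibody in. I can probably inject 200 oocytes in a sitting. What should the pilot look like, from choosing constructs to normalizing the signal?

I'll use anti-HA chemiluminescence on single intact oocytes, which avoids yolk fluorescence. From the maps, I need wild-type PC2 with an extracellular HA tag, since both termini are cytoplasmic, and PC1 constructs without HA. I'll sequence the plasmids to catch stray mutations. Gain-of-function backgrounds can mislead here, because PC1 can raise wild-type surface expression and current, yet leave F604P surface levels unchanged and reduce its inward current.

Seven groups of 28 fit one sitting: water, untagged PC2, HA-PC2 alone, and HA-PC2 with full-length PC1 or each truncation. Wild-type PC2 looks silent at days three to five, so I'll inject 90 ng and wait seven days. These conditions aren't widely established, so I'll check that current exceeds same-age water controls. Equimolar PC1 would take an impractical 400 ng, so I'll try 45 ng for full length and match the truncations to that, scaling by transcript length and checking integrity on a gel. Allowing for deaths, each group supplies about 12 cells for luminescence, six for currents in calcium-free solution and five for westerns.

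Working at 4 °C, I'll block in ND96 with 1% BSA for 30 minutes, then give an hour each in 1 µg/ml anti-HA and HRP secondary, washing thoroughly after both. Cells get read individually in ECL substrate in white plates. I'll discard damaged ones beforehand, and include a few expressing cytoplasmic HA to measure antibody entry.

I'll subtract the untagged background, normalize to HA-PC2 plus full-length PC1 within each batch, and use the westerns to distinguish trafficking from abundance. If that reference barely clears background, I'll try surface biotinylation. Otherwise, I'll repeat across three frogs.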